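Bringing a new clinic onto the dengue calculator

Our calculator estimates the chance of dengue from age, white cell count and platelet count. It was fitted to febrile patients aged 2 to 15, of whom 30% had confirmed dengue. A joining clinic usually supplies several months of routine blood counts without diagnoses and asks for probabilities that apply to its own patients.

1. Admit only ages 2 to 15. The calculator may rank adults poorly, and no prevalence correction repairs ranking.

2. Establish prevalence π from confirmed diagnoses. This step matters most. Use recent, representative laboratory records or test consecutive eligible children whatever their scores. Allow 100 children for ±10 percentage points, or 400 for ±5.

3. Do not substitute an estimate from blood counts. Expectation-maximisation and confusion-matrix inversion magnify small differences between clinics into false prevalence changes, while the average prediction leans towards 30%.

4. Mark outputs as uncalibrated until results arrive. Try several plausible prevalences to find which decisions are sensitive.

5. Add ln[π/(1 − π)] − ln(0.30/0.70) to the model's intercept. This replaces our baseline odds with theirs.

6. Compare deviance and calibration plots before and after, preferably on held-out confirmed patients, because even the correct prevalence sometimes worsens fit. If miscalibration persists, refit intercept and slope on the original log odds, or retrain.

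7. Set the cutoff locally, since ours may unbalance sensitivity and specificity.

8. Remeasure π each season, because dengue's share of fevers changes.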